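Many preparations have an optimum beyond which greater effort returns less useful product. The reasons differ, but the shape of the response recurs.

Chemists label ketones in natural organic matter by converting them to amines for mass spectrometry. A middling dose of reagents labels best, while a large excess performs almost as badly as a shortage. Nobody knows why.

Subtractive hybridization enriches sequences that distinguish two samples, using two annealing steps. Prolonging the first sharpens enrichment, but consumes the single strands needed in the second. Unless a crowding polymer is increased to restart annealing, there may be no library at all.

**Worked case.**

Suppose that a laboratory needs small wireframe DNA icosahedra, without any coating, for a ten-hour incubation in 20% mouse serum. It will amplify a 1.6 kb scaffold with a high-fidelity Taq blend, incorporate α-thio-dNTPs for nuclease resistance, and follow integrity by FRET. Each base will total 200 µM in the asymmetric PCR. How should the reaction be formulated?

An adjustable treatment is applied at one stage, while success is decided at a later one. Wherever this happens, a setting that the first stage tolerates can ruin the second. The α-thio fraction is the reagent dose of the ketone example, and folding is the vulnerable later step of the hybridization example. Choosing by PCR yield would therefore overestimate protection: a 50% mixture still supplies about half the usual scaffold or more, yet its particles misfold and degrade readily. Weakened base pairing may be responsible.

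The position of the optimum is an empirical fact. Survival peaks near 15–20% and roughly doubles there, while 35% already leaves unfolded scaffold. Unlike extra polymer in the hybridization, extra staple offers no evident rescue. Use 40 µM of each α-thio-dNTP with 160 µM of its normal counterpart. For a new geometry, compare 0, 10, 15, 20 and 35% in one serum lot, selecting by microscopy and survival.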